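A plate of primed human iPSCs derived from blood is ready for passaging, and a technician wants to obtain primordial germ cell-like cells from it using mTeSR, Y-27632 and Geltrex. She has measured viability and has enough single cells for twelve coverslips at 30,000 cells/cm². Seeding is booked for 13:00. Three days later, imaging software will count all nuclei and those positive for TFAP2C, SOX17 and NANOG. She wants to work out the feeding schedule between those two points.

Each triple-positive nucleus records an earlier induction: amnion-like cells formed and then signalled to a neighbour, probably through BMP and WNT. The schedule follows from three constraints.

First, induction needs colonies of mixed lineages. Matrix supplied about two hours after seeding favours these, whereas matrix supplied at 24 hours gives epiblast-like or amniotic cysts lacking germ cell-like cells. This premise is empirical, and its mechanism is unknown.

Second, dissociated cells need ROCK inhibition to survive plating, and it is maintained for the first day. Because hour 2 falls within that day, the first overlay must contain the inhibitor. Combining matrix addition with inhibitor withdrawal would violate the first constraint.

Third, the overlay must be maintained, so every feed includes matrix.

She should therefore seed onto coverslips coated with 1% Geltrex at 13:00 with 10 µM Y-27632, and apply cold-mixed 4% Geltrex with the same inhibitor concentration at 15:00. Daily inhibitor-free overlays begin at 13:00 tomorrow.

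Day 3 yield equals triple-positive nuclei divided by all nuclei, typically a few percent. Two hours is only a working choice, which she can check against 12 and 24 hours.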